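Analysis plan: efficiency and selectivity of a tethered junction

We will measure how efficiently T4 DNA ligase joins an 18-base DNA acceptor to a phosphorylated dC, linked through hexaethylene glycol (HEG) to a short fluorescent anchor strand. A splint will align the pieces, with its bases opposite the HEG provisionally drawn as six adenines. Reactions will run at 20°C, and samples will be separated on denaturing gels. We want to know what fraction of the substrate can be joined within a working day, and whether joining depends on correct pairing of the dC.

The provisional splint will be changed before any data are collected. Six unpaired adenines opposite HEG give roughly 10 to 40 times less product than six thymidines, depending on incubation time. The likely reason is that a long adenine run stays stacked and holds the junction out of the tether's reach, whereas thymidines loop out. With the original design, we could mistake a poor splint for a poor substrate.

1. We will place two unpaired thymidines opposite the HEG, and G opposite the dC. We will not simply delete the spacer, because that leaves little product at six hours. Nor will we put HEG in the splint, which roughly halves the yield at that time.

2. Each reaction will contain 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase, a slight excess over substrate.

3. We will prepare buffer with no more than 33 µM ATP. The usual 1 mM lowers yield and leaves adenylated intermediate.

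4. A parallel control will use a splint that differs only by a mismatch opposite the dC. High yield on the matched splint cannot by itself show selectivity.

5. We will sample both reactions at 0, 2 and 6 hours. In each lane, we will quantify substrate, product and adenylate. The adenylate runs about one nucleotide above substrate and will be counted as unligated material.

6. Yield will be the product signal divided by the sum of all three signals. We will report the adenylate fraction separately, and show matched and mismatched yields together at each time.

We expect about 90% ligation on the matched splint at six hours. Our conclusions will rest on that time point, using the two-thymidine splint for efficiency and its mismatched partner for selectivity.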